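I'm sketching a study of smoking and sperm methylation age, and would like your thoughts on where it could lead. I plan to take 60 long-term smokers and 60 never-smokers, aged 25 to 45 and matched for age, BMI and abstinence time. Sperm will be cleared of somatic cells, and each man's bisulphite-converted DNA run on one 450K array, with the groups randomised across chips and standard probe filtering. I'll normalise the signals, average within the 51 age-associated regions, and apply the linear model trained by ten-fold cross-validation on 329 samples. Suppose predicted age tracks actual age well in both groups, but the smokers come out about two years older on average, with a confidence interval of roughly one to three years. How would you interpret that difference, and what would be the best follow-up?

My first question is whether one array per man is enough. Technical variation could shift an individual's predicted age, though averaging probes within 51 regions dampens it. Even if that error were roughly two years per sample, it would contribute only about 0.4 years to the standard error between groups of 60, and that scatter is already included in the confidence interval. To create the difference, it would have to favour smokers systematically, which randomising across chips makes unlikely.

I also wonder about leukocytes, since smokers can have more in their semen. But somatic cells have been cleared and predictions track age well in both groups, so substantial contamination seems unlikely. A look at DLK1 methylation in the existing data would check it.

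The remaining limit is attribution. Matching handles age, BMI and abstinence, but alcohol, cannabis or occupational exposures could accompany smoking and explain some of the gap.

I would read this as a real, modest association: long-term smokers' sperm looks about one to three years older on this clock. It doesn't by itself establish causation, reduced fertility or effects on children. My best follow-up would be a longitudinal cessation study in new men, comparing cotinine-verified quitters with continuing smokers and never-smokers at baseline and at three, six and twelve months, spanning several roughly 74-day cycles of spermatogenesis. I would also examine pack-years and whether the shift is spread across the regions. A shrinking gap would support a reversible smoking effect, while persistence would suggest lasting stem-cell changes or confounding.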